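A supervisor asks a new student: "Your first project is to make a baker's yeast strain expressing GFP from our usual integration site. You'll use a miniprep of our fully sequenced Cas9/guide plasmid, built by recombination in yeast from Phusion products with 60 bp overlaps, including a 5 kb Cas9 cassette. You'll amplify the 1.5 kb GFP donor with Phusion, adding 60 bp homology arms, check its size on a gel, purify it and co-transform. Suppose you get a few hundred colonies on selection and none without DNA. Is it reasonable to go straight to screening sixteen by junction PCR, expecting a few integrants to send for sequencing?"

The empty no-DNA plate tells us that selection works and the colonies carry the plasmid marker. To expect integrants among them, we also need Cas9 to cut, cutting to kill most unedited cells, and the donor to provide the main route to survival.

Cutting is the step I'd question hardest, because the plasmid was assembled in yeast. If that host carried the target site, a working plasmid would have attacked its genome, favouring clones with a damaged guide or a PCR error in the 5 kb Cas9 cassette. Such a plasmid would give us hundreds of healthy colonies with almost no integrants. However, ours has been fully sequenced, which would have exposed either defect or a misassembly. The guide also targets our usual site, so there is little reason to suspect that it cuts poorly.

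The donor hasn't been sequenced, but Phusion makes roughly one error per million bases per doubling. Over 1.5 kb and twenty or so doublings, only a few percent of molecules should carry a polymerase error. The long primers may contribute some synthesis errors, and sequencing a few integrants deals with both. Arms of 60 bp are ample for repairing a Cas9 break in baker's yeast, where homologous recombination greatly outcompetes mutagenic end joining. Carried-over donor template could give background only if it could be maintained in yeast and shared our selection marker, and a trace would be competing with far more Cas9 plasmid.

Even if only a quarter of the colonies were correct, a modest figure for this kind of edit, sixteen would yield four on average, with about a one percent chance of none. A no-donor transformation would take days to tell us less than the PCR will in an afternoon.

So yes, the risk of coming up empty is low. I'd screen the sixteen by junction PCR and send a few positives for sequencing.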